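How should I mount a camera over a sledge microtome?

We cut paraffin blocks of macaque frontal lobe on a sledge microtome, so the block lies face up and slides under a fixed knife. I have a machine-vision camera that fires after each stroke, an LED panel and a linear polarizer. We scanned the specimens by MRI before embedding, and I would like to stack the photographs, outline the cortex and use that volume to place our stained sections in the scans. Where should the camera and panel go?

**Best answer**

Most people would point the camera straight down, but wax is translucent, so each frame would include tissue you have not cut yet. The next idea is to photograph the surface reflection at Brewster's angle. That isolates the surface, but exact alignment gives faint anatomy dominated by knife lines. You want the light a few degrees off that position.

1. Put the panel and camera on opposite sides, each at arctan(n) from the face's normal, where n is the refractive index. For wax this is about 57°. Light the face evenly and set the polarizer to pass the s-polarized reflection.
2. Trim until gray and white matter are both exposed.
3. Leave the camera and polarizer alone. Move the panel a few degrees out of alignment and aim it back at the block. This step matters most.
4. Photograph that face at several offsets. Strong stripes over weak anatomy mean you are too close, and buried tissue appearing means you are too far. Keep the best contrast with negligible show-through, even though some stripes remain.
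5. Clamp everything, then identify gray and white matter by anatomy. Moving the light can swap which is brighter.
6. Use a telecentric lens, and undo foreshortening with an affine transform fitted to a grid photographed in the cutting plane. Align frames only by translation along the sledge's travel.
7. With the stripes running vertically, try normalizing each column against its neighbors. Also try masking their Fourier band while sparing the center. Median filter both and keep the cleaner version.
8. Reslice the stack to look for smearing in depth, and check boundaries against your stains.
9. Register MRI to the stack in 3D, then match sections in 2D.

The lighting advice rests on limited qualitative evidence, with no established best offset, so do step 4 on your own rig.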